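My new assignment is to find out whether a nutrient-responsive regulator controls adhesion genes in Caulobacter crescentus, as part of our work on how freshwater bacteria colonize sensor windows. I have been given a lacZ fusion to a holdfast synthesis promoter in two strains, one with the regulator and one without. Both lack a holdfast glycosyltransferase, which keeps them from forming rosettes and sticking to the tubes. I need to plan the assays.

The cells on our sensors make holdfast, and neither of mine does. Blocking synthesis might change how this promoter responds to the regulator, giving me an effect that sticky cells barely show. I know of no evidence for that in Caulobacter, so I will check directly.

Above all, I need the reporter in wild type and the regulator single mutant. That pair will decide my answer.

I will grow replicates of all four strains together under attachment conditions, recover attached and free cells, homogenize, and see whether aliquots match. Activity is 1000 × (A420 − 1.75 × A550) / (minutes × mL × OD600). Stubborn rosettes would mean lysing fully and normalizing everything to protein.

For each pair I will record the fold and absolute changes, then test the interaction by two-way ANOVA on log activity. Agreement lets me keep the convenient strains. An effect only without holdfast means rebuilding them and, if it holds, labeling it background dependent. If the sticky pair hardly differs, I will try deletions and reporters for other adhesion components.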